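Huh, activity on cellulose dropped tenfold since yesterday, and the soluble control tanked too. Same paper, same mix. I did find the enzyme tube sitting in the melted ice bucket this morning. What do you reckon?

The enzyme has probably gone off overnight. Both substrates dropping points to something shared, and that tube either warmed up or let in meltwater, so check whether its volume has grown.

Thaw a fresh aliquot and run it beside the suspect one on the soluble substrate, with a blank and a product standard. If the fresh one works, bin the old tube and repeat today's samples. If both are low but the standard reads normally, remake the mix and check its pH. If the standard is low too, look at the detection reagent or reader settings.

If that was your only tube, spin it and use the supernatant for pilots only until you have more. Freeze the next batch in single-use aliquots, so that the stock never sits out.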